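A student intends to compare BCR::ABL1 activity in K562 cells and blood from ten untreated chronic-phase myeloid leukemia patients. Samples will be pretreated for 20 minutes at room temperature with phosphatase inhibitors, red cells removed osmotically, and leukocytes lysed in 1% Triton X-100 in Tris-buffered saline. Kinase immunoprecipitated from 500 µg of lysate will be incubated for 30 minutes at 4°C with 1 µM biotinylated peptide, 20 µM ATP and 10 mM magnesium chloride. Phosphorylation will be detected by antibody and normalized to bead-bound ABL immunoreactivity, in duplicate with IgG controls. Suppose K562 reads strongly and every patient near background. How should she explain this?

I start with what is actually being lysed. K562 is a blast-crisis line with amplified BCR::ABL1, whereas chronic-phase blood is dominated by neutrophils and their maturing precursors. Lower expression could reduce the patient signal, but normalizing to captured ABL should partly compensate, and these untreated cells are driven by an active kinase. Ten readings near background make me suspect the preparation.

Could any primary cells read low simply because they are primary and have been handled longer? I doubt that this is enough. Brief room-temperature handling and osmotic red-cell removal should not abolish a constitutively active kinase, and it is supplied with fresh ATP on the beads.

The granulocytes pose a much more specific problem. Their granules are packed with elastase, cathepsin G, proteinase 3 and other hydrolases, which Triton releases into the lysate. BCR::ABL1 and normal ABL are rapidly degraded in such extracts, and phosphatase inhibitors offer no protection against this. No protease inhibitors are listed, and even ordinary cocktails can be inadequate. K562 lacks that granule load, so it would work well and give false reassurance. Normalization cannot rescue the comparison, because the beads may hold almost no ABL, or immunoreactive fragments without activity. The IgG controls would look normal too.

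I would have her explain the result as probable destruction of BCR::ABL1 after lysis, and not as evidence that the kinase is less active in chronic phase. She can test this by lysing K562 together with patient leukocytes or normal neutrophils, where loss of K562 activity and full-length p210 would demonstrate the artefact. She should also blot the immunoprecipitates alongside cells lysed directly in boiling SDS. For the real comparison, I would use CD34-positive cells depleted of granulocytes, with strong serine protease inhibition before and during cold lysis, and check activity independently through phospho-CRKL in rapidly fixed cells.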